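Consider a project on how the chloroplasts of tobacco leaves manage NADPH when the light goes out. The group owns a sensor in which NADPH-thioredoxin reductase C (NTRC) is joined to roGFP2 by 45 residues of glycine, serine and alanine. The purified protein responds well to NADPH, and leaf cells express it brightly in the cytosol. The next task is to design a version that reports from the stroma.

Shorten the linker to 30 residues when you add the transit peptide. A linker that works in the cytosol can prevent organelle targeting: the 45-residue form of this sensor fails to accumulate in chloroplasts, while the 30-residue form gets there and senses NADPH equally well.

Join the pea ferredoxin-NADP+ reductase transit peptide, NTRC with both catalytic domains, the 30-residue Gly/Ser/Ala linker and roGFP2, in that order. Build the original length alongside it with the same peptide. Stronger peptides and new linker compositions are untested extras.

Image both against a chloroplast marker. Diffuse cytosolic fluorescence indicates a targeting problem, whereas darkness could also mean poor expression or degradation.

Confirm the NADPH response with purified dimer, since the monomer is unresponsive. Make an inactive control with the same linker by changing all four active-site cysteines to serines. Finally, calibrate the 405/488 nm excitation ratio by full reduction and oxidation within the chloroplasts.

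The evidence for this length effect is qualitative and its mechanism is unknown, so let your own images decide which construct you use.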